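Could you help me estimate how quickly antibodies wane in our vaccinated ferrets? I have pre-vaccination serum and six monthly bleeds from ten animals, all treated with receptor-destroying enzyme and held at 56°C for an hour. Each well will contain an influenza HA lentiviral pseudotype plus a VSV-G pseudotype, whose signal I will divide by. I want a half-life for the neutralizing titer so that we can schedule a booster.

Check your denominator before fitting any decay. Even after those treatments, ferret serum can inhibit VSV-G, which would understate titers and could distort the half-life. Try RdPro, a modified RD114 envelope, as the standard. Support for it is limited, so first test both envelopes against several pre-vaccination and immune bleeds at every dilution. Keep one whose background-subtracted signal stays within no-serum scatter, with no trend. If you only have VSV-G and it drops, normalize to no-serum wells and assess specificity with the paired pre-vaccination samples. Then fit log titer against time.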